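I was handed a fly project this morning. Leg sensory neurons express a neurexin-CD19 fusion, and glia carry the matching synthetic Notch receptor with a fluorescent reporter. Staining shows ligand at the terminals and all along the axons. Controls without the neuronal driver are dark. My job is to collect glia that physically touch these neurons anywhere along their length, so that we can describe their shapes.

My first thought is that neurexin ligands can label non-partners despite active-zone enrichment, probably by signaling from axon shafts. If I were claiming synapses, I would choose a ligand by testing known non-partners, especially since labs report mixed results.

But I am asked for glia touching any part of these neurons. A shaft contact is a correct answer, so there is no reason to change the fusion. I will image the labeled glia as planned, check that they adjoin donor axons, and report them as contacting cells.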